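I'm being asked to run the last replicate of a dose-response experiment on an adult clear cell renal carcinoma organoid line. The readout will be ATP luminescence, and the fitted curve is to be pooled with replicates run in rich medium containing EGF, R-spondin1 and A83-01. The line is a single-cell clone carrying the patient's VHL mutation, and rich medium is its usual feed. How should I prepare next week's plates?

Matching the earlier replicates comes first, so I'll make up the same rich medium, with all three factors at their existing concentrations.

Seeing R-spondin1 and A83-01 in a kidney cancer recipe does catch my eye. When starting a line from a common adult renal carcinoma, I would keep EGF and drop those two. The tumour forms organoids without them, normal kidney benefits from them, and fresh surgical tissue contains both kinds of cell.

But this line descends from one cell bearing the tumour's mutation. There is no normal population in it for the supplements to favour. Removing them would save a little money while introducing a difference between replicates that are meant to be pooled. If the curve then shifted, I couldn't separate ordinary variation from an effect of changing the medium.

So I'll use the same seeding density, drug dilutions, exposure time and vehicle controls as before. Next week's plates go into the usual rich medium, and I'll read and fit them the same way as the rest.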